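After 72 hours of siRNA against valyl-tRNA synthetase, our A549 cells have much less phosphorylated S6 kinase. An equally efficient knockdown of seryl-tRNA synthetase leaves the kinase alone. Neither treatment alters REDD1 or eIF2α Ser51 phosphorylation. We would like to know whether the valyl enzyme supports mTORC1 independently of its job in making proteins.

Measure protein synthesis in both knockdowns at 72 hours. The reason follows from what generates each signal.

Residual charging depends on each enzyme's spare capacity, so equal depletion need not mean equal translation. REDD1 abundance equals synthesis divided by a degradation constant, and both can drift over days. Ser51 phosphorylation registers only one way of slowing ribosomes. None of these observations excludes a deficit of roughly 70%.

Acid-precipitable counts after two hours of [³⁵S]methionine/cysteine in replete medium behave differently. Per cell, they approximate C = B + aS, where S is synthesis and a is a shared labeling factor. Cells pretreated for 30 minutes with 100 µM cycloheximide supply the background B. Subtracting B and dividing by the non-targeting control cancels a:

S(knockdown)/S(control) = (C(knockdown) − B)/(C(control) − B).

If only the valyl knockdown lowers this ratio, the seryl comparison establishes no special function. Bracket the deficit for 72 hours with cycloheximide and separately lactimidomycin, refreshing drug and medium daily. Compare phospho/total S6 kinase, reporting totals too. A matching decline means slow translation could suffice, while its absence argues against general inhibition. Since mTORC1 itself drives translation, also deplete mTOR to estimate how much of the deficit lies downstream.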